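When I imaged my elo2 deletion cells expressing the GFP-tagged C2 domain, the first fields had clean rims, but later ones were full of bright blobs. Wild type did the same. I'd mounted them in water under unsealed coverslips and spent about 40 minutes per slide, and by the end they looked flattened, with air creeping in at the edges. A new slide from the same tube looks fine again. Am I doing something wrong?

Only the mounting needs changing. Your slides are drying out, which squashes and stresses the cells. Wild type doing the same and a fresh slide looking fine both point to that.

- Mount in synthetic complete medium with your usual sugar, since starvation in water can also shift membrane probes.
- Use a fresh slide every 5 to 10 minutes.
- For longer sessions, use a 2% agarose pad made in medium and seal with VALAP, or use a concanavalin A coated glass-bottom dish.

If blobs persist, check an unexposed field. Clean rims there suggest light damage, so reduce the illumination. Leave the late fields out of your analysis, and compare strains at matched times after mounting.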